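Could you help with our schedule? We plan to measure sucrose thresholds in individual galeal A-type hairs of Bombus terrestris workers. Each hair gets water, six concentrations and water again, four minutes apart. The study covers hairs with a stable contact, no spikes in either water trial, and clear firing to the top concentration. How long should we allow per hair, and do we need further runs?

A dying preparation is what most people would worry about, but your required response to strong sucrose screens for that. I also considered your reliance on a solvent control, because a control that raises the readout can conceal a small response.

On the galea, hairs 4–6 from the tip fire more to water than hairs 1–3. Those spikes can't be sorted from sugar spikes, and solutes suppress them, so subtraction overcorrects. That is why thresholds normally come from hairs 1–3. The error requires water spikes to suppress, though, and the hairs in your study have none. With a blank of zero, nothing can be oversubtracted.

Keep the schedule as it is, with no further runs. Eight contacts and seven rests take about half an hour per hair, plus mounting. Count from 0.1 to 1.1 seconds after contact, compare directly with water, and report the thresholds as those of hairs meeting your criteria.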